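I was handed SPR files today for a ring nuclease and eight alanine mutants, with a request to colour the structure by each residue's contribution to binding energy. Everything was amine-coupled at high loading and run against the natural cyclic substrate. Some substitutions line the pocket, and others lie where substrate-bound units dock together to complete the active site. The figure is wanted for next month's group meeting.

I could just calculate ΔΔG = RT ln(KD,mutant/KD,wild type), but what do these KDs contain? Docking activates cleavage, and these surfaces put partners within reach. Product release would read as dissociation, multiplying KD by roughly 1 + f × kcat/koff, where f is the share of bound substrate in active assemblies. For a tight binder, that could exceed tenfold. A mutant that merely cuts badly would look like a better binder, and I would be colouring catalysis.

So I need a non-cleavable analogue, fully 2′-fluoro if the 2′-OH is the nucleophile, and HPLC confirmation that it survives the enzyme.

I'll couple wild type in twofold dilutions from 1 µM to about 30 nM and run both ligands on each surface. If turnover is responsible, the native KD should drop to a plateau while the analogue's holds steady. Agreement there would reassure me that the modification preserves binding.

Then I'll calculate every ΔΔG from analogue measurements. That includes the interface mutants, since even apparently monomeric ones can assemble briefly and cleave.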